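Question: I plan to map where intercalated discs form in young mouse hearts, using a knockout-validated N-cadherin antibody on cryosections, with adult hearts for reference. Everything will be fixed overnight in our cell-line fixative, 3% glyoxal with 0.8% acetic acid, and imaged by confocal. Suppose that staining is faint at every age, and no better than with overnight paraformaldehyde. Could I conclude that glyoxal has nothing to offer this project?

Best answer: Most people would question the antibody, but knockout validation gives you good reason to trust that it recognises its target. I would look at the fact that you are judging one ingredient by a whole mixture, and one designed for other samples. An additive that is acceptable in one material can cancel the main ingredient's benefit in another. A tie with the control may then mean that both methods are poor.

That is a real risk in mouse heart. Acetic acid at your concentration leaves N-cadherin with about a sixth of the signal-to-noise that plain glyoxal gives, which is roughly the level of overnight paraformaldehyde. The explanation is unknown and the evidence is slim, but you could end up rejecting a useful fixative.

So no, remove the acid before judging. Dilute 3.75 mL of 40% glyoxal with 46.25 mL of PBS, add no ethanol either, and record the pH. Perfuse, then fix overnight at 4°C. Add a 15-minute paraformaldehyde control, which is a tougher benchmark than the overnight one. Compare disc contrast in the adult hearts first, then check the young ones, keeping acidified glyoxal only as a separate test condition.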